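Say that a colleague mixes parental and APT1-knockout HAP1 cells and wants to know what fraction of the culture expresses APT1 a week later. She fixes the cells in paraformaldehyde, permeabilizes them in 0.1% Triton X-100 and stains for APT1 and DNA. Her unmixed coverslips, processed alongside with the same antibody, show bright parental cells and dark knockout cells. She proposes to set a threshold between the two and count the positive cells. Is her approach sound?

Yes, it is. Triton staining can miss endogenous APT1 in cultured human cells, although labs differ in what they see. Antigen retrieval with SDS and heat is called for when it alone produces a signal that disappears on APT1 depletion.

Her unmixed coverslips already show that Triton works with these cells and this antibody, since the parental cells stain and the knockouts do not. She also needs to know only which cells contain the protein, whatever its location inside them. She should keep her protocol, set the threshold and count.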